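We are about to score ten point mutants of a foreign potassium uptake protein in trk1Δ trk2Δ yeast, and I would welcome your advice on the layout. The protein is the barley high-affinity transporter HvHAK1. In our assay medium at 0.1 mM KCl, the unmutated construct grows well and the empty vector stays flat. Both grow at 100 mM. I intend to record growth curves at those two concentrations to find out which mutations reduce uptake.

Go ahead at 0.1 mM KCl, with 100 mM as your health check. Low-potassium selection misleads when the protein is poorly suited to uptake. The cardiac channel hERG, for example, is probably mostly closed in yeast and needs about 5–10 mM, just short of where the host grows alone. Even that window varies between labs and has to be checked locally. You have a high-affinity transporter that already separates from empty vector in your own medium, so there is no reason to raise the potassium.

Pregrow all strains with 100 mM KCl, wash them thoroughly, and inoculate replicate wells at OD 0.05 under your existing conditions. Put the unmutated transporter and empty vector on every plate to confirm that they separate in each run. Calculate growth rates as the slope of ln(blank-corrected OD) against time, and compare each mutant with both controls. A mutant that is slow at 0.1 mM but normal at 100 mM can be read as having reduced uptake. If it is slow at both, investigate toxicity or culture health.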